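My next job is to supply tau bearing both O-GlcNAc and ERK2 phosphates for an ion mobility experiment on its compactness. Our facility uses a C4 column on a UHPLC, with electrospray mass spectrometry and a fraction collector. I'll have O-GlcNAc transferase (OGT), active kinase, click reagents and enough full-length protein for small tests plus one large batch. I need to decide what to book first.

My instinct is kinase first, since heavy phosphorylation buys about 1.4-fold more glycosylation. But OGT will still leave a mixture, so I would be staking the batch on enrichment at the end. For full-length S262A tau in vitro, C8 enriches the sugar-bearing protein when phosphate is absent. With phosphate present, MALDI-TOF detects no enrichment, though that evidence is thin.

Could electrospray help? Perhaps, if overlapping masses merely hide a separation, but the mixture might not separate at all. My C4 column is another unknown.

I'll therefore give phosphorylated and unphosphorylated aliquots identical OGT treatments, fractionate both, and compare click signal per protein across each peak. That avoids having to resolve masses.

Enrichment in both lets me choose on yield and site pattern. Enrichment in neither sends me to try another separation, such as C8. Enrichment only without phosphate means I glycosylate, pool, recycle the lean fractions, and phosphorylate last. Near-saturating ERK2 should still give about 17–19 phosphates, and I'll check totals and sites against sugar-free tau.

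I'm booking the paired pilot first.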